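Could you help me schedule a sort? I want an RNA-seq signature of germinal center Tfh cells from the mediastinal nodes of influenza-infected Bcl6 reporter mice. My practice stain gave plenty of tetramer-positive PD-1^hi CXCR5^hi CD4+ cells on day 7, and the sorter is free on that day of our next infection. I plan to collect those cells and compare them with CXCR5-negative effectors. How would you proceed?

Book around day 14 instead. Your gate fills before germinal centers form, so a day 7 signature would describe cells with only intermediate Bcl6. Expect far more Bcl6 in that same gate once germinal centers mature.

Findings differ between labs, so pilot both days with fixed gates. Count germinal center B cells, look for GL7+ IgD-negative areas in sections, and record mean reporter intensity in naive, intermediate PD-1+ CXCR5+ and high-gate cells. Sort for sequencing when germinal centers are present and the high gate clearly outshines the intermediate one.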